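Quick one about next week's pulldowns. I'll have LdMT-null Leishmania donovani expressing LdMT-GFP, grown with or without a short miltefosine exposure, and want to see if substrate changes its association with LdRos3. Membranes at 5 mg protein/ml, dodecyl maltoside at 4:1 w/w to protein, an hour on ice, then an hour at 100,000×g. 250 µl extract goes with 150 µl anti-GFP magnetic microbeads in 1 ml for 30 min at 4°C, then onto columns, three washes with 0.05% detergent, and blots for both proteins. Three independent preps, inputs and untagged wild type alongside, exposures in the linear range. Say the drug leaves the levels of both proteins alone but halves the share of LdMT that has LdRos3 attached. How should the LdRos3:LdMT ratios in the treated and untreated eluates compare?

The beads catch LdMT through its GFP whether or not LdRos3 is attached, so the LdRos3:LdMT ratio in the eluate follows the share of LdMT carrying a partner. In the null background there is no untagged LdMT competing for LdRos3, and dividing by recovered LdMT takes care of differences in capture.

What I'd think through is whether the extraction preserves the difference. You have 20 mg/ml dodecyl maltoside, or 2%, falling to about 0.5% during binding if the diluent adds none. That is an ordinary treatment with a mild detergent, and the 0.05% washes are still roughly five times its critical micelle concentration, so the proteins should stay soluble. Flippases of this family hold their Cdc50-type partners through extensive contacts and generally remain paired under such conditions. If some complex is lost, the same proportional loss in both samples lowers both ratios without changing the comparison. To erase the difference, separated subunits would have to pair up again efficiently once the drug was gone, which is unlikely in the cold, particularly once they are diluted into separate micelles.

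The two antibodies will give different signals per molecule, but that factor also cancels when you compare treated with untreated on the same blot in the linear range. The inputs should look alike, and the untagged wild type should show little or no LdRos3 in the eluate.

So expect similar LdMT-GFP bands in both eluates, with about half as much LdRos3 after miltefosine. With the untreated ratio set to 1, the treated ratio should be about 0.5, give or take normal blot scatter across your three preps.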